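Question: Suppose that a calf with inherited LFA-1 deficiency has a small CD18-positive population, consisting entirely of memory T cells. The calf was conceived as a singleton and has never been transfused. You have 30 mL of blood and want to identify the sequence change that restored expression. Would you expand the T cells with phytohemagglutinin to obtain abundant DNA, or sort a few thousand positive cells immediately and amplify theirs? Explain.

Model answer: Blood chimerism from a twin is the obvious worry in cattle, but this calf had no twin.

The routes differ in whether the target must reproduce before it is examined. Propagating a mixture favours its most prolific members, so more material can mean a smaller share of the thing sought.

Here the informative DNA lies in a few memory cells, surrounded by deficient cells that may grow well. If only the latter divide, the line will yield almost exclusively mutant sequence, and a real reversion could be dismissed as a staining artefact.

This is a known hazard in people with LFA-1 deficiency, although few have been examined. Their revertant memory cells can fail to divide with phytohemagglutinin or CD3/CD28, leaving lines with no detectable LFA-1. Whether cattle behave alike would need a division-dye assay with counts, gating positives and negatives separately.

The second route works either way. Sort both fractions from uncultured blood, extract DNA without attempting to grow them, and amplify and sequence the CD18 gene from each, looking for restored normal sequence or a compensating change.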